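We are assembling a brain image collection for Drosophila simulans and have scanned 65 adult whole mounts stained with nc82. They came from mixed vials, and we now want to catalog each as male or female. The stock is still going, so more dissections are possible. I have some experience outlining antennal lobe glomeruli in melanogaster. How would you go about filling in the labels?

I would borrow the best melanogaster landmarks, which lie in the protocerebrum. There, the male-enlarged regions are about 40% bigger and give a stronger signal than glomeruli, allowing informed observers to sex raw stacks almost perfectly. That accuracy comes from one laboratory and is not established for simulans, so test the transfer first.

1. Prepare simulans brains of known sex, allowing two to three days at 4°C in each antibody. Reserve some for testing.
2. Compare the others slice by slice at equivalent depths. Ask whether males have a wider ring around the mushroom body peduncle, a thicker arch above the central complex, and a bulkier lateral junction between the two.
3. Check next for enlargement of the pars intercerebralis region at the dorsal midline. Consult DA1 only for support.
4. Have a colleague code the reserved brains, and score them blind.
5. Label your collection if errors are rare. Otherwise, check landmarks, dorsal damage and stain penetration. If those are sound, map this species' own differences by registering about 40 brains per sex to a mixed-sex template and comparing local volumes.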